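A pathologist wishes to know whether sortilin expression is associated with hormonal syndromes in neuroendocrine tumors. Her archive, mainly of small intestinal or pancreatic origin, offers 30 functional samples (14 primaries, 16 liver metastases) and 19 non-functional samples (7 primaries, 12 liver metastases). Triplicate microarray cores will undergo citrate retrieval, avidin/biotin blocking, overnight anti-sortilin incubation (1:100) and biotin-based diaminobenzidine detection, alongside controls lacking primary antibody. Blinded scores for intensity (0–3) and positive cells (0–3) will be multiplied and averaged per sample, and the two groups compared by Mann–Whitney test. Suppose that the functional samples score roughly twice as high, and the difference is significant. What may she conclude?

My first thought is that the groups pool different kinds of tissue, so I want to see whether their composition could produce a twofold difference. Primaries make up 47% of the functional samples and 37% of the non-functional ones. Even if only primaries stained, that would give a ratio of about 1.3, and if only metastases stained, the difference would run the other way. This imbalance is too small to explain the result.

Organ of origin is harder to size, because I don't have the breakdown. Suppose the functional group were 80% intestinal and the non-functional group only 20%. Intestinal tumors would then have to score about 3.5 times as high as pancreatic ones, regardless of function, to produce a doubling. That is possible, but it takes both a strong imbalance and a large organ effect, and nothing given points to that combination. She can readily check by tabulating scores by origin, and I would expect any such effect to shift the estimate more readily than erase it.

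I also wonder about endogenous biotin, since liver is rich in it and heat retrieval can expose it. However, she blocks it, and the controls lacking primary antibody would reveal any remainder. Liver samples are also slightly more common in the non-functional group, so this background would hardly favor the functional tumors.

I think she may conclude that, in this archive, sortilin immunoreactivity is significantly higher in tumors associated with hormonal syndromes. She should report the score distributions with the breakdown by origin and by primary or metastasis. Because the score is a product of ordinal grades, twice the score does not mean twice the protein. The association answers her question, although it does not show that sortilin drives hormone secretion or that it can classify an individual tumor.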